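How much can a strain change while I am merely growing it? I have been reading about sickly yeast with an essential gene divided into overlapping pieces on two plasmids. Full-length protein can return overnight in rich medium, probably because recombination repairs the gene and the repaired cells race ahead.

Then there are heat-sensitive yeast that seem cured by a second deletion but have really regained their unstable protein. A compensating mutation, selected during growth, is a possible explanation. What I take from both is that cells relieved of a cost can quietly become the sample.

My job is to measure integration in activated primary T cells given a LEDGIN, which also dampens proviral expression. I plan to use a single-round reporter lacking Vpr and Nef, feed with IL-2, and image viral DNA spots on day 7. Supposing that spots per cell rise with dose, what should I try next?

I would be scoring the descendants of the cells I treated, and descendants overrepresent whichever ancestors grew best. My equivalents of the struggling yeast are cells expressing viral genes, which appear to be outgrown even without Vpr and Nef. Silent proviruses persist, and the drug makes silence commoner. The vehicle baseline would sink, and I might wrongly decide that the drug promotes integration.

Switching assays on day 7 would not help, because the population has already changed. I must give up waiting for unintegrated DNA to fade and exclude it with nested Alu-LTR qPCR instead. I will take the integration curve around day 3, normalized to a single-copy gene, then resample those cultures around day 7. Outgrowth is only inferred, but it should show as copies falling in vehicle and holding at higher doses. If so, I will report day 3 as integration and day 7 as persistence.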